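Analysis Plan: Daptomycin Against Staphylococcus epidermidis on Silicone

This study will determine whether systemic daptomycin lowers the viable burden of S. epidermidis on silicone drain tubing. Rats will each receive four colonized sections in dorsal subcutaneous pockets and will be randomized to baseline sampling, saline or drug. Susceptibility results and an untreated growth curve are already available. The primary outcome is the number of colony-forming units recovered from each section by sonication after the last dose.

All sections will be bisected longitudinally before inoculation and positioned with the inner surface downward on the tissue bed. This is required because unperfused tubing becomes obstructed by tissue and inflammatory cells, which may keep daptomycin from the interior. Counts from unopened sections could therefore bias the estimate toward no effect, and statistical adjustment could not recover the missing drug exposure.

Dosing will begin at the plateau of the growth curve. At removal, each section's orientation and any obstruction will be recorded and tabulated by arm.

The rat is the unit of analysis, represented by the mean of its four log10 counts. Log reduction equals the saline arm mean minus the daptomycin arm mean and will be reported with a 95% confidence interval. Killing will be claimed only if treated burdens also fall below baseline.

Support for this preparation is sparse and may not carry over to this drug and material. A preliminary run will therefore include both bisected and unopened sections, each with saline controls. Conclusions will apply only to tissue-exposed biofilm.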